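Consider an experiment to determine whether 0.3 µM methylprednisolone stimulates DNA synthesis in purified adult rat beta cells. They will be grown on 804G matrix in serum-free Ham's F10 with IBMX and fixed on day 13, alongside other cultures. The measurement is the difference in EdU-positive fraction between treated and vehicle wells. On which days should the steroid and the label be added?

Most people would subtract three days for labeling and three for the response to develop, and so dose on day 7. That arithmetic assumes the cells are equally responsive at every age.

A cell becomes EdU-positive if it copies DNA while the label is present. Treated wells can therefore exceed vehicle only if the steroid starts a response and that response is still running during labeling.

The first requirement limits the starting day. These cells respond to a start on day 3 or earlier, but have lost the response by day 6, although they remain alive. A day 7 start thus gives no increase even with active steroid.

The second requirement limits the labeling period. The response appears after about three days and, with continuous treatment from day 1, lasts through day 15. Days 10–13 lie within that span.

Both requirements are met by lengthening the exposure. Add 0.3 µM steroid or vehicle on day 1, renew on days 4, 7 and 10, include 10 µM EdU in the last change, and fix on day 13.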